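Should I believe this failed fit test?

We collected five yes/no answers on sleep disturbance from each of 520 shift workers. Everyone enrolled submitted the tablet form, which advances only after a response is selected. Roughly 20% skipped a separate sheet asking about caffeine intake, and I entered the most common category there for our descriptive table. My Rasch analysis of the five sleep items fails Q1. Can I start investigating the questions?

Data like yours arise when software demands a response before moving on, so every sleep answer was chosen by a worker. Since everyone submitted, nobody was filtered out for incompleteness either.

A failed Q1 can be an artefact when skipped items have been replaced by the likeliest response for that person and question. Those entries are too predictable, and the distortion survives refitting. Your only replacements concern caffeine, which never enters the model, so they cannot have caused this rejection.

Go ahead as usual and treat it as evidence of misfit, subject to the test's ordinary false-positive rate. Group workers by total score and compare observed with expected "yes" counts for each item. Look for a question whose endorsement rises more steeply or more gently than predicted. Check also for pairs that nearly duplicate each other, and for wording that taps something other than sleep disturbance. Weigh the size of each discrepancy alongside the item's content, and confirm any revision in fresh respondents.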